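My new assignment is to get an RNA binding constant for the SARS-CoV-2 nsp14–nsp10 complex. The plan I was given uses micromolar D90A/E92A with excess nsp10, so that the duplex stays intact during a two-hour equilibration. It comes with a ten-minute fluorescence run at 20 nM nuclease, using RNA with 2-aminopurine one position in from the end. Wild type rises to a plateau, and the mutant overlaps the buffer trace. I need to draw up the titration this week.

The reporter is penultimate, and the run lasted only ten minutes. Release takes two cuts, so a slow enzyme could still have been in its lag. My titration uses far more protein for twelve times as long, which would magnify any residual activity and leave me fitting binding to partly digested RNA.

The mutant might really leave the duplex intact. Labs reach conflicting answers about D90A/E92A, with no established explanation, so I have to check this preparation.

I will repeat the fluorescence run for the full two hours at my highest planned protein concentration, taking substrate without enzyme as zero. Using separately purified stocks at matched concentrations, I will test nsp10, mutant and wild type individually, then each nuclease with nsp10. A climb confined to the mixture would support catalysis by the mutant, though it cannot eliminate wild-type carryover. A comparable climb from either component would suggest contaminating RNase.

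I will also examine the incubated RNA on a gel. If cleavage is undetectable, I will note the conditions and detection limit and proceed. Otherwise, the binding conditions must change first.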